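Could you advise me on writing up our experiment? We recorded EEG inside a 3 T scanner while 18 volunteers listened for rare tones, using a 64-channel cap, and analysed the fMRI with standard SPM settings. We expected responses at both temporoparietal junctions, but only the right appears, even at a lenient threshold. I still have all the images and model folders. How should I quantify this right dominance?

First establish whether the left junction entered the analysis. EEG hardware, probably its cabling, can dim nearby cortex below SPM's default cutoff of 80% of global mean intensity. A voxel lost in one volunteer is lost for the group, however lenient your statistics.

Display the group and individual masks over the anatomy, and measure how much of each junction they contain. Look for matching shadows in each mean functional image, particularly along the cable path.

If discarded cortex retains signal, take each volunteer's normalised, smoothed mean, M, and average these into G. Multiply their smoothed volumes by G / M, avoiding near-zero denominators, then rerun both levels and recheck coverage. Dimming common to everybody survives this, so remaining gaps may need a lower intensity cutoff with an explicit brain mask.

The correction has had little validation, so check whether your estimates track attenuation, 1 − M / G. It cannot improve temporal signal-to-noise ratio either. Compare that across hemispheres, then test the left-right difference directly in equally covered, homologous regions. Describe an unrecoverable junction as not assessable.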